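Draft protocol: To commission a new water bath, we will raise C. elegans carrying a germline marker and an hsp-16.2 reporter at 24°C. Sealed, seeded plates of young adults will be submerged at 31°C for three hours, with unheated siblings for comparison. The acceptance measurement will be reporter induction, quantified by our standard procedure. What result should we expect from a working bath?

Comments: Starvation during the incubation is no concern, since the plates are seeded.

Warm growth ahead of a heat challenge does catch the eye, because prior conditions can reset a response, much as a probiotic's growth medium can decide whether serum later kills it. To mislead us, though, the history must affect the response being measured. Rearing at 24°C nearly abolishes large stress granules in the gonad core, which is why that assay needs worms raised at 20°C. This protocol measures hsp-16.2 induction, which remains about tenfold under exactly these conditions. Expect a rise of roughly that size and proceed as drafted.

1. Raise the strain at 24°C as usual.
2. Heat the sealed plates at 31°C for three hours.
3. Measure the reporter identically in both groups, and report the ratio of heated to unheated signal.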